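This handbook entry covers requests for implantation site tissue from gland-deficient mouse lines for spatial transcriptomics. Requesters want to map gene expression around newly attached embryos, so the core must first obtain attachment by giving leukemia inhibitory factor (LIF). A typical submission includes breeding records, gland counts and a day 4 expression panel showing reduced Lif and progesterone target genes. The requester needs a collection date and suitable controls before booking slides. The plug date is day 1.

Establish when the mutant becomes receptive before booking anything.

1. Compare mutant Ihh, Hdc, Fst and Ltf on days 4 and 5 with day 4 controls. Weak progesterone signaling can delay readiness, so standard day 4 LIF may yield no sites.
2. If expression catches up on day 5, give 50 µg LIF intraperitoneally that morning and collect on day 6. Verify each line, as this timing derives from only one.
3. Include vehicle-treated mutants to reveal unaided attachment.
4. Use day 5 control sites, so that differences in stage do not masquerade as genotype effects.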